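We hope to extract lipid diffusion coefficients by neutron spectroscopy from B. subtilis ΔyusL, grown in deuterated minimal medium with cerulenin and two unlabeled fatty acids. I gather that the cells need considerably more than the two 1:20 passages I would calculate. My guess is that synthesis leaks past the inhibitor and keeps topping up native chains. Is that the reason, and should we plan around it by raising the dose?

Leakage is possible but has not been demonstrated. The five to eight passages people quote include adaptation, so native chains might instead clear promptly while growth catches up. I would not raise the dose on that guess.

Use a titrated concentration that arrests a parallel unfed culture while letting fed cells grow. That verifies inhibition without ruling out slight synthesis. Because premature harvesting could give diffusion coefficients for the wrong membrane, check every passage by GC/MS and time its regrowth. Schedule up to eight initially, and load the spectrometer once composition meets your specification and growth is stable.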